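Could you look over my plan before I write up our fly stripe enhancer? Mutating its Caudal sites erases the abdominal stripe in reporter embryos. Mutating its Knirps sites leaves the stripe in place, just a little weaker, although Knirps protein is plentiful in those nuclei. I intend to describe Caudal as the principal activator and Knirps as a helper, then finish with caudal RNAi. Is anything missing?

What stands out is that Knirps, a known repressor, is abundant there yet apparently represses nothing. Something at the Caudal sites may be stopping it. RNAi cannot settle this, because removing either a protector or an activator loses the stripe.

Hold both labels and add the Knirps site mutations to your blank construct. Stain all four reporters together, normalizing to a co-stained reference. If the stripe reappears, report that the Caudal sites counteract repression through the Knirps sites, with protein identities still to be confirmed. Otherwise, activation remains reasonable, though another repressor is possible.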